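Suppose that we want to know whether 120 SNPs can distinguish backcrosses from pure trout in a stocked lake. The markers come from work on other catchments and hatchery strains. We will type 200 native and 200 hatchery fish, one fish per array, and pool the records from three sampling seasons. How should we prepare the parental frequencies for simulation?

Selection bias is the obvious worry, but these populations had no part in choosing the markers.

Every simulated fish will descend from one set of estimates, and repeated runs agree even when their common input is wrong. This matters when arrays measure mixed DNA. Such estimates can inflate Fst, possibly by missing rare alleles, and held-out pools repeat the error. They need checking against individual genotypes, moving off 0 and 1, and shifting toward the other population.

That bias, however, requires frequencies inferred from a mixture's signal. Here each fish has its own array, and only the records are pooled. A rare allele makes up half of a heterozygote's copies and is called normally.

Count the alleles in each population, divide by twice the number of fish successfully typed at that marker, and simulate pure fish and crosses directly from those frequencies.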